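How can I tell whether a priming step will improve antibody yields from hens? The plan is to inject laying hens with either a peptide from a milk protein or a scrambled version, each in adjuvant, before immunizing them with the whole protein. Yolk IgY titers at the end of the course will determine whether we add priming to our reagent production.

A gap between these groups could mean that either peptide changed the titer. In mice given intranasal protein, at least one unrelated priming peptide reduces titers to about a third, flattering a test peptide that does nothing. Whether scrambled peptides or hens show this is an open question.

To check, prime additional hens with adjuvant alone and give them the same complete protein course. Compare final log titers by ANOVA with confidence intervals. Change production only if the milk peptide outperforms both the scrambled version and adjuvant alone.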